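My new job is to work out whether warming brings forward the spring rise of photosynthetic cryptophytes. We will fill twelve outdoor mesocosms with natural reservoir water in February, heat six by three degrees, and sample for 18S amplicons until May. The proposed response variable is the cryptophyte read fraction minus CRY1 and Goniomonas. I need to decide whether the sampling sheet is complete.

The February water is what concerns me. Ahead of a bloom, a reservoir's surface can hold hardly any pigmented cryptophytes but masses of cells that take up a cryptophyte probe and show no plastid. CRY1 covers few of them, and the cryptophyte reads mostly bear algal names. Those cells might feed into the fraction I'm keeping. In that event, I could mistake a heterotroph's response to warming for an earlier algal bloom.

I'll add a dark bottle with Lugol's for every tank at every DNA sampling. Settling-chamber counts and measurements of plastid-bearing cryptophytes will give me biovolume.

Tanks and amplicons need their own check, so I'll choose six dates covering the lead-up, bloom and aftermath. I'll put counts and filtered reads on the same footing, as shares of the same taxa and size range, and examine heated and control tanks separately.

If reads follow counts in both treatments, I'll use them for relative abundance and count now and then. If either treatment fails, I'll date the rise from biovolume in all twelve tanks.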